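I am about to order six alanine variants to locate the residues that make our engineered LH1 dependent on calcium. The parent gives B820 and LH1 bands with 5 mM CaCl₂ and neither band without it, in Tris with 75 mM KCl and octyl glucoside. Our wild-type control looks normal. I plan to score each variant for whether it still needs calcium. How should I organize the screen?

Retest the parent before ordering, because the requirement you want to map may come from your KCl. Fragile constructs can lose calcium-free assembly near 0.06 M ionic strength, which you exceed, and wild type is too tolerant to warn you. Use 435 mg Tris base plus 221 mg Tris hydrochloride per 100 mL, without salt or back-titration, for about 0.015 M. Compare zero and 5 mM CaCl₂. If calcium-free bands emerge, score your variants by fold enhancement in that buffer. The salt threshold is poorly established, so also run the parent through increasing KCl.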